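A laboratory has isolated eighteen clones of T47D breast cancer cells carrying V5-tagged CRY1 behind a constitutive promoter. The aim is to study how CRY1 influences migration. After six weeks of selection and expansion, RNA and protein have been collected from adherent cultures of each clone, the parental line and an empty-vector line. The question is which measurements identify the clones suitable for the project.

Advance every clone with full-length V5-tagged protein to a target assay, without requiring extra total CRY1. The reason follows from what sets band intensity.

At steady state, total protein is P = (E + T)/k, where E and T are endogenous and transgenic synthesis rates and k is the degradation rate constant. Parental cells have P₀ = E₀/k₀, so:

P/P₀ = [(E + T)/E₀] × (k₀/k).

The transgene supplies T. By inhibiting CLOCK-BMAL1, it also lowers E and depletes protective PER proteins, which may raise k. Whenever degradation rises by a larger factor than synthesis, P falls below P₀, even with over tenfold more mRNA. Thus repression itself can make a clone fail an abundance filter. The change in k remains a proposal, which a half-life measurement could test.

Target transcription reports activity more directly. For DBP, calculate ΔCt against a nonglycolytic reference, subtract the control ΔCt, and take 2^(−ΔΔCt). Retain several clones reproducibly below the range of control replicates, favoring those with reduced endogenous CRY1, PER1 and PER2 and increased BMAL1. Migration plays no part in selection.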